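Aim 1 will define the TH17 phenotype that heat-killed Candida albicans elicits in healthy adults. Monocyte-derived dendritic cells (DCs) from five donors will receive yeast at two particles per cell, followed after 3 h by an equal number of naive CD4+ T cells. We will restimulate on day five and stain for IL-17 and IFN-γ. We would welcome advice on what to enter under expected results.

My main comment concerns the short interval between activating one cell type and asking it to programme a second. Activation takes time to unfold, so responders introduced near its beginning receive only part of the instruction. The course they take then can persist after the rest arrives.

The late component here is probably active TGF-β, a brake on IFN-γ. Its release after dectin-1 signalling depends on integrin β8, which doesn't appear until about 8 h. As written, expect roughly three quarters of IL-17+ cells to co-produce IFN-γ. Your donors may agree well, tempting you to call this the normal response to Candida, although longer-primed DCs should give nearer one fifth.

The aim should say that the majority phenotype can reverse with priming time. Please add a 48 h arm and unstimulated controls from the same donors. Include 3 h co-cultures supplemented with 20 ng/ml active TGF-β1, and predict that these will resemble the 48 h arm if delayed activation is the cause. Give each expected result with its priming time, and plan to report total IL-17+ frequency beside the co-producer fraction.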